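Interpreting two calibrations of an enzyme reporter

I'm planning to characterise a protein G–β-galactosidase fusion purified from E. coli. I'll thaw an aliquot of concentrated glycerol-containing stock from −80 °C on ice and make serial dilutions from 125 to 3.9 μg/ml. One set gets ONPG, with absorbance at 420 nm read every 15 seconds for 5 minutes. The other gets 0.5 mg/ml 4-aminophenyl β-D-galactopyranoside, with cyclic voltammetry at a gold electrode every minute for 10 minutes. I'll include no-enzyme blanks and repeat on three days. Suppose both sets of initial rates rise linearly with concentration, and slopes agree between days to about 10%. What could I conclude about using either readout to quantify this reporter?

Your enzyme first goes through freezing and a slow thaw, when ice surfaces and concentrated solutes could unfold it or separate its active tetramers. However, it is concentrated, protected by glycerol and thawed on ice, all of which favour survival, and β-galactosidase generally tolerates this well. To spoil your calibration, losses would have to vary between aliquots by more than your roughly 10% agreement between days. A constant loss would only lower activity per microgram in both assays. Freeze-thaw damage is therefore an unlikely problem with this handling.

Next, the enzyme waits in diluted form and meets tube walls. Adsorption or dissociation would affect the weakest dilutions most and bend the calibration downwards there. At several micrograms per millilitre and above, these losses should be small, and your linear response would confirm that they are unimportant.

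Once substrate arrives, the enzyme works for only five or ten minutes. At the highest concentrations it could consume substrate quickly, particularly ONPG, so you should fit the early straight portion. In the electrochemical assay, protein and oxidation products of 4-aminophenol can also coat the gold, although nearly all the enzyme stays in solution. Depletion or fouling large enough to matter would flatten the upper end of the calibration or make the slopes drift, and your supposed results show neither.

You could conclude that both readouts quantify active reporter over 3.9–125 μg/ml under these conditions, with between-day slope agreement of about 10%. Use each with its own blank-corrected standard curve, since the substrates and signals differ and the slopes are not interchangeable. The lowest standard is not a detection limit, and the result does not test protein G binding or performance after immobilisation or in complex samples. For measuring this purified reporter in solution, either method would be suitable.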